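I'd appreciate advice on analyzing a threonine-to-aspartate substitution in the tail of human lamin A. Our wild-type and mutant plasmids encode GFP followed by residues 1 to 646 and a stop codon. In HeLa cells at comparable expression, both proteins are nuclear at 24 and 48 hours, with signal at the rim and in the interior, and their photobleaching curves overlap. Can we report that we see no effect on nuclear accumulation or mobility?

Yes, once you have quantified it. Normal-looking results can deceive when a lamin is farnesylated, because membrane attachment can keep a faulty protein at the rim and limit its recovery. That calls for a parallel set with farnesylation blocked. Your proteins end at residue 646, where mature lamin A ends, so they never have a CaaX motif or an anchor. Your existing pair is sufficient.

Count roughly 200 cells per construct on each day. Label them nuclear or cytoplasmic when that compartment holds at least 75% of the fluorescence, and mixed otherwise. Analyze rim and interior bleaches separately, taking (plateau − postbleach)/(prebleach − postbleach) as the mobile fraction. For circular spots with measurable recovery, estimate diffusion as w²/(4t) from the radius w and half-time t, and include free GFP for reference.

If the values agree, report no detectable difference in directly expressed mature lamin A. Mention that HeLa cells supply their own lamins, which can support a mutant. A further claim about polymerization itself would need an assay on purified protein.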